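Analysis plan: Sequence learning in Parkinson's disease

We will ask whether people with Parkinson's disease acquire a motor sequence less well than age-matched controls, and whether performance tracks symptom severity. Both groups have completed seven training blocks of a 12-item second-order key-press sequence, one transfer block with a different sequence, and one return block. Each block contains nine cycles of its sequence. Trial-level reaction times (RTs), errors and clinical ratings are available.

The transfer sequence repeats nine times, and people can begin adapting within two or three. They also need a similar period to readjust on return. A whole-block contrast therefore risks both a lowered transfer RT and a raised baseline. If controls adapt faster, their cost will be diluted more, which could conceal a real group difference. We will proceed as follows.

1. Before inspecting results, we will fix the early window at trials 3–26 and the late window at trials 85–108. The first two trials are unpredictable. All scores will use each participant's median correct RT.
2. We will plot each group's cycle-by-cycle curve over the final training, transfer and return blocks.
3. The primary outcome will be initial cost = early transfer RT − late final-training RT. If training shows rest or warm-up effects, early final-training RT will be the baseline for both groups.
4. We will calculate adaptation = (early − late transfer RT) − (early − late final-training RT). The second term allows for ordinary drift, including fatigue.
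5. Recovery will be scored separately as early minus late return RT. Any drift correction using that block will exclude its first three cycles.
6. We will also report whole-block cost against a comparable baseline, taking its shortfall from initial cost as each group's dilution. If the transfer curves are flat, this more precise score will become primary.
7. We will compare groups on each measure, and check split-half reliability before relating any score to symptom severity.

The windows are provisional, since they derive from limited gaze evidence in young adults. Our curves will show how well they fit these participants. Initial cost will not be treated as pure sequence knowledge, because a switch can slow responses whether or not the target was anticipated. Adaptation could mean dropping old predictions rather than learning new ones, and separating strategies would require a record of predictions, such as fixations before each target.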